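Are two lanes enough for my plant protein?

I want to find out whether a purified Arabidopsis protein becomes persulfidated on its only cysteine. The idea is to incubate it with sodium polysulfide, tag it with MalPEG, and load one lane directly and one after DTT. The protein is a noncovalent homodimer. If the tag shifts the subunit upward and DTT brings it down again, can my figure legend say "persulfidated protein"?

You need a third lane, containing polysulfide-treated protein with no tag. With single-cysteine versions of bacterial SoxR, that lane shows some or all of the protein as a dimer, while the tagged sample shows a DTT-reversible PEGylated monomer. If your plant protein shares this behavior, your two lanes would never reveal it.

Try 22 µM protein and 0.5 mM polysulfide in 100 mM Tris-HCl (pH 8.0) with 150 mM NaCl. Set a third aside. Add 5 mM MalPEG (10 kDa) to the rest, then reduce half of that with 1 mM DTT, going above 5 mM if the tag stays on. Each reagent gets 15 minutes at 30 °C. Use non-reducing SDS-PAGE, and do not boil the samples.

Check sulfur addition by intact mass as well, with and without 5 mM iodoacetamide. Look for 32 Da per sulfur and 57 Da per alkylation, or 89 Da for a captured persulfide. A monomer's mass cannot establish how a dimer was joined.

An untagged monomer would make me comfortable with your interpretation. A dimer that vanishes on tagging would change my mind. MalPEG could then be splitting a sulfur bridge, intercepting persulfides before they crosslink in sample preparation, or catching the pieces of a disulfide opened by excess polysulfide.

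In that event, desalt the treated protein and repeat the three lanes, adding a PEG-free sample stopped with N-ethylmaleimide in its loading buffer. A dimer that persists through both measures but still gives way to MalPEG would persuade me to use the untagged lane as a first estimate of crosslinking. If N-ethylmaleimide abolished it, only acid-quenched intact LC-MS would convince me that it predated the gel.

Keep your legend if the third lane is monomeric. If that lane is absent or the conflict remains, write "DTT-reversible adduct, consistent with a persulfide or a labile sulfur bridge."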